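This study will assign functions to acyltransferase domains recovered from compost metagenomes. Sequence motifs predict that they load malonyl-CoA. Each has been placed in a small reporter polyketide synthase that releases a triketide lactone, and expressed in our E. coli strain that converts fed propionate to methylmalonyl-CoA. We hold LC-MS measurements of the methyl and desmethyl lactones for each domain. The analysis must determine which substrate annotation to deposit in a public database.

Propionate-only results will be classed as undetermined, because scarce malonyl-CoA can make malonyl-specific domains yield mostly methyl product. We will introduce matC and matB for malonate import and activation, then feed 20 mM neutralized malonate alongside 20 mM propionate. This can shift ratios over a hundredfold, although evidence across domains is limited. Hosts with and without matBC will each be tested with and without malonate. Annotations will rest on supplemented cultures, after checking that absolute desmethyl titre rises and that this requires both additions. Unchanged ratios will prompt malonyl-CoA measurement before any reassignment.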